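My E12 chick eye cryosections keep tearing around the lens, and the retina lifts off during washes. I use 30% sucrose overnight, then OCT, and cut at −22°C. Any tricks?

The likeliest problem is poor infiltration, which leaves a hard lens inside icy vitreous. Open a window in the eye away from your region of interest, and fix in 4% PFA overnight at 4°C, or for less time if your antigen is sensitive. Take it through 15% and 30% sucrose until it sinks, then 1:1 sucrose and OCT for a few hours, and fill the cavity with OCT. If you don't need the lens, remove it.

Cut slightly warmer, around −18°C, at 14 to 16 µm with a fresh blade, turning the block so the lens is cut last.

For the lifting, use Superfrost Plus slides, dry them for an hour at 37°C, and wash them flat without shaking. If problems persist, embed in 7.5% gelatin with 15% sucrose.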